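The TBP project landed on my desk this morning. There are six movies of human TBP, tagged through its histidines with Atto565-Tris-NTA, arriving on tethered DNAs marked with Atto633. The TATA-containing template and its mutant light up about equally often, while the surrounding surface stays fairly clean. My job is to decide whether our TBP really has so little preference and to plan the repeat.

These counts arise whenever Atto565 lingers at an Atto633 position, whatever holds it there. TBP could be gripping DNA, but those two labels have also been reported to stick together. That would raise both counts while leaving the surrounding surface clean. The report is qualitative and concerns one surface, so I cannot borrow a correction factor.

Bleaching first would settle little, since the remnants stay attached. I will remake both templates with a single NdeI site about six bases from the labeled primer's 5′ end, well away from the TATA box. After briefly mapping DNA and reference beads, I will cleave off the dye with the lasers off, rinse, correct drift, and discard any surviving spots. Then TBP goes in, and I score the remembered positions. A stained spare chamber will confirm that the DNA stayed.

I also need cut and uncut mutant DNA, each challenged with labeled TBP and label alone. If they match, digestion is unnecessary. If TBP still binds both sequences equally without the dye, I should accept that its poor discrimination may be real.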